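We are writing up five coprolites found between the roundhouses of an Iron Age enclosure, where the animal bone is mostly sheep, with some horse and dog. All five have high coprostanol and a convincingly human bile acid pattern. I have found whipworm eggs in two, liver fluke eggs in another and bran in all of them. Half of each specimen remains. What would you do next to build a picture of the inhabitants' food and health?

First, test all five for host DNA. Convincing human lipids can accompany abundant dog DNA, so you risk giving the inhabitants a dog's meals and worms. Extract about 0.25 g from each interior and sequence 2–4 million shotgun reads. Compare dog and human counts, checking for short fragments and terminal C-to-T damage. No cutoff is validated, so use blanks, adjacent soil and securely identified coprolites for comparison. Build your account on specimens where DNA and lipids agree. Where dog dominates, report the conflict and exclude the piece as possibly canine. Without usable DNA, leave the producer unconfirmed.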